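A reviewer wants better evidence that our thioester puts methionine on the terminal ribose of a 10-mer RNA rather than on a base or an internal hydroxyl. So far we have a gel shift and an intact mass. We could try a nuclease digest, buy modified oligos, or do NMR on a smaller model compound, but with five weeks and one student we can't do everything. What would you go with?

I'd do the nuclease digest with LC-MS, backed by a periodate control. Together they locate the methionine and test the need for the terminal diol, using RNA you already have.

1. Spend two or three weeks on the digest. Use nuclease P1 in ammonium acetate near pH 5, starting with 15 to 30 minutes at room temperature, and analyse immediately. Look for the terminal nucleotide plus 131 Da, which should disappear with mild base. If that nucleotide also occurs internally, use RNase T2, which releases the 3' end uniquely as a nucleoside.

2. Allow a week for periodate. Treat the RNA with about 10 mM sodium periodate for 30 minutes on ice in the dark, desalt, and attempt aminoacylation beside a mock-treated sample. Losing the product implicates the diol, since the bases and internal hydroxyls remain available. Oxidise before acylating and desalt thoroughly, because periodate also oxidises methionine.

If the digest proves troublesome, the best substitute is the same oligo with a dideoxy end, so order one now if you can afford the insurance. I'd skip the NMR, since a model compound wouldn't establish the site on your 10-mer.

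In your response, call the product the 2'(3') ester, as the two isomers interconvert rapidly.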